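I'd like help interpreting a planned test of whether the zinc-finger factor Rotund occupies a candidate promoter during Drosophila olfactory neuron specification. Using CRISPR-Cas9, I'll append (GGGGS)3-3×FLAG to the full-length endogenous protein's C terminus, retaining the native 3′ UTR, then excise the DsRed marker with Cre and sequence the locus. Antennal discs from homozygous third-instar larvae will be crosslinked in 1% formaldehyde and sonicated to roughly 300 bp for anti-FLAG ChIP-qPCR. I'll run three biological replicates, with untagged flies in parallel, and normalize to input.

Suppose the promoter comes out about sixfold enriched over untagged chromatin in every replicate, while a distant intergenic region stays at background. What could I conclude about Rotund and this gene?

Tagged ChIP relies on the fusion behaving like the native protein, so the first question is whether FLAG could alter Rotund's binding. Yours is a small tag on a flexible linker, expressed from the endogenous locus with its own 3′ UTR and the marker removed. A damaging tag would usually weaken binding, whereas misleading you here would require it to create reproducible binding at a new site. That is unlikely, and substantial loss of function should show in your homozygotes as rotund defects such as shortened tarsi.

ChIP is also simplest in abundant, uniform cells, whereas discs provide little chromatin and only some of their cells express Rotund. Non-expressing cells dilute enrichment, and scarce material adds noise, so neither readily explains a consistent sixfold signal. The mixture does limit which cells you can assign it to. In particular, the locus's Roughened eye isoform shares the C terminus and is expressed in the adjoining eye disc, but using the antennal portion, as you describe, largely removes that contribution.

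Finally, open promoters can be stickier in ChIP than intergenic DNA. Your untagged comparison measures antibody and bead background at the very same promoter, while the flat intergenic region argues against generally higher recovery from tagged samples. Some incidental crosslinking of a nuclear factor to open chromatin remains possible, but nothing here suggests that it dominates.

You could reasonably conclude that Rotund occupies this promoter region, to within a few hundred base pairs, in third-instar antennal discs, making the gene a good candidate direct target. The result does not distinguish direct DNA contact from recruitment by a partner, or show that binding activates or represses the gene in olfactory precursors. For that regulatory claim, examine the gene's expression in rotund mutant discs and after mutating the candidate binding site.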